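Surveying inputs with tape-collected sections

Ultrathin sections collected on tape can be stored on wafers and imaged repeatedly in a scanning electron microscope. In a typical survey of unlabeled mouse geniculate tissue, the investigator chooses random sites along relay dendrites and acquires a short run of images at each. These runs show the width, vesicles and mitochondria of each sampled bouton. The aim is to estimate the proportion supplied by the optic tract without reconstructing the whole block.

A short run can nominate a retinal bouton but seldom settles its origin. F2 boutons, which arise from inhibitory interneuron dendrites, overlap retinal terminals in volume and may contain pale mitochondria. The features that separate them often lie outside the sampled sections, and adding more sites does not remove the resulting bias.

Return to the wafers and image each pale or ambiguous bouton in full, whatever its width. Assign it to F2 if it is both presynaptic and postsynaptic. Otherwise, extend the series along its stalk. Reaching a dendrite with presynaptic sites identifies an interneuron, whereas reaching an axon with uniformly pale mitochondria supports a retinal source.

Among N sampled boutons, let R be the supported candidates and U those left undecided. The putative retinal proportion runs from R/N to (R+U)/N, with sampling error estimated separately. If further imaging is impossible, state that the pale count may include interneuron terminals.

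The size of this bias is unestablished, and laboratories report differing experiences. Test each preparation by having a blinded observer grade mitochondria in confirmed interneuron terminals.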